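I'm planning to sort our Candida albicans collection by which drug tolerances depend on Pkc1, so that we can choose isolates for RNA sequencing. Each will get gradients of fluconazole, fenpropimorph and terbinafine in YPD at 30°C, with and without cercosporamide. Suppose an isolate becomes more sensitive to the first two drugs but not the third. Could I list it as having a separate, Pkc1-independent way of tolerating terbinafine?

Your comparison treats the inhibitor as a constant while its companion changes. Yet every pairing is a new mixture, whose ingredients may hinder one another for reasons unrelated to the pathway being studied. A difference between mixtures then passes for a difference in biology.

All three of your drugs block ergosterol synthesis, but they are different molecules, so two successes can't vouch for the third. Interference in the terbinafine wells would hide sensitisation, and you would be sequencing in search of a mechanism that needn't exist.

So you couldn't list it that way. Cercosporamide can give exactly that pattern even though Pkc1 supports terbinafine tolerance, and it is reported to make hypersensitive mutants resistant. An inactivating interaction is the probable explanation, though the evidence is limited.

Use staurosporine for the terbinafine series. Find the highest dose that preserves about 90% of each isolate's growth, with 37.5 ng/mL as a guide. Divide blank-corrected readings by their matching terbinafine-free controls, and compare the concentrations giving 80% inhibition. Because staurosporine hits many kinases, label responsive isolates as provisionally Pkc1-dependent until you confirm them genetically.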